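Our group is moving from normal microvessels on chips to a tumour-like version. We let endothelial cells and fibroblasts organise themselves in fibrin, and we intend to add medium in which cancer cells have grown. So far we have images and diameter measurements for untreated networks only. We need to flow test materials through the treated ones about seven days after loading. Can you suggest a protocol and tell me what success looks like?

The key choice is the share of conditioned medium, which should be about a third. Mixing equal volumes seems natural, but it keeps vessels growing when they should stabilise, and you cannot count on flow through them.

Grow about a million tumour cells in 20 mL for five days and clear the debris. Feed chips complete endothelial medium for 24 hours, then leave out VEGF and FGF, in controls as well. Introduce the one-third mixture a day later, keeping other supplements at normal final levels. Each day, reset a reservoir height difference of about 10 mm and reverse the flow. Refresh millilitre-sized reservoirs every two days.

Success means winding, bulbous vessels, roughly half as wide again as controls, that conduct 70 kDa dextran on day seven. Tolerate some fragmentation near day five, but dilute further if the gel detaches or dextran cannot cross.

Evidence for the dose is limited, so first try lower fractions and a cell-free medium control. Also test continued VEGF and FGF, with and without conditioning, especially if your controls perfuse badly. Let perfusion and shape decide.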